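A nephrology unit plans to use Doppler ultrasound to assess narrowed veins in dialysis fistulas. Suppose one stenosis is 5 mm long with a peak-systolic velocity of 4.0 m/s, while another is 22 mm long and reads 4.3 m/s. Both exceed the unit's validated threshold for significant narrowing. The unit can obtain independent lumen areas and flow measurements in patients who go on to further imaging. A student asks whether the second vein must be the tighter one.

Keep both grades, record both lengths, and image the lumens if the ranking would change care.

Question 1. Doesn't a faster jet through more resistance prove a tighter vein?

No. A faster jet suggests tightness, but mean velocity is flow divided by area, and fistula flows vary. In de novo carotid stenoses of at least 50%, longer lesions can also read slightly faster. Length might be responsible, or those plaques might be tighter or more irregular.

Question 2. Should the 4.3 m/s be discounted?

No. The association is known in carotids, and even there results differ between labs. In fistulas it is a risk to investigate. Borrowing a carotid correction could downgrade a vein that needs treatment.

Question 3. How can the unit find out?

It should regress log peak-systolic velocity on log area and log length in independently imaged fistulas, allowing for flow. A correction would need a clearly positive length coefficient, ultrasound lengths that match angiography, and better grading in held-out patients. Until then, conclude that both stenoses are significant and that this small difference does not establish which is tighter.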